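Ubiquitylation assays are meant to show how readily an enzyme attaches the small protein ubiquitin to its substrates. A histidine tag on ubiquitin can suppress modification of one substrate while sparing another, possibly through charge repulsion. The positive control works, and a good substrate looks poor.

Light-activated probes identify the RNAs that a small molecule binds. Building a capture tag into the probe can bring down enough unrelated RNA to hide the target, probably because the tag or linker binds RNA weakly. In both methods, an intended interaction survives while the tag changes others.

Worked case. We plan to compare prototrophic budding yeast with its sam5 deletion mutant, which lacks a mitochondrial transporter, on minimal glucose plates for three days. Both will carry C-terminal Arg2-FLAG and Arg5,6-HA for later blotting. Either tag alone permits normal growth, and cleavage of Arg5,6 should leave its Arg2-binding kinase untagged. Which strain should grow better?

The design accounts for one contact in an assembly carrying two additions. Added material can disturb other contacts too, so sparing one guarantees little. The kinase contact resembles the spared substrate or the probe's true target. Relying on it would overestimate the reference strain's health, and any growth difference would be credited to the transporter alone.

The direction has to be known from this system: expect the mutant to grow better. Together, the Arg2 and Arg5,6 tags can cause arginine auxotrophy despite the untagged kinase, probably by weakening a larger assembly. Deleting SAM5 relieves this, yet makes tagged Arg7 with tagged Arg5,6 fail. In both backgrounds, spot tenfold dilutions of washed untagged, single-tagged and double-tagged cells on minimal medium with and without 1 mM arginine. If the pair fails in either, compare growth without tags and blot single-tagged strains.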